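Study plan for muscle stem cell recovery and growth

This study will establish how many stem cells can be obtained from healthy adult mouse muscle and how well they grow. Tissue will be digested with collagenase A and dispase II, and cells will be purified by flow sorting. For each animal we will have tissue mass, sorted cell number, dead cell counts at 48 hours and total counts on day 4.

Every endpoint is measured after live tissue has been dissociated, a process that activates stem cell p38 and JNK in 40 minutes or less. An untreated preparation would understate the yield, survival and growth achievable with the inhibitors SB202190 and SP600125.

Solutions for digestion, red cell lysis, staining and sorting will accordingly contain 10 µM SB202190 and 2.5 µM SP600125. Collection and wash buffers will contain 1 µM and 0.25 µM, respectively. Digestion will last 40 minutes at 37 °C, and equal cell numbers will be plated without drugs.

Taking the mouse as the unit of analysis, we will report live cells per gram, the dead fraction at 48 hours, and day 4 cells per cell plated. These counts cannot identify a mechanism. Reduced premature activation is plausible, but the compounds may have additional useful targets, so we will not exchange them for others.

Early PAX7 loss and Fos expression occur despite treatment and will not justify excluding samples. Tissue from every animal will receive both inhibitors from collection onward.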